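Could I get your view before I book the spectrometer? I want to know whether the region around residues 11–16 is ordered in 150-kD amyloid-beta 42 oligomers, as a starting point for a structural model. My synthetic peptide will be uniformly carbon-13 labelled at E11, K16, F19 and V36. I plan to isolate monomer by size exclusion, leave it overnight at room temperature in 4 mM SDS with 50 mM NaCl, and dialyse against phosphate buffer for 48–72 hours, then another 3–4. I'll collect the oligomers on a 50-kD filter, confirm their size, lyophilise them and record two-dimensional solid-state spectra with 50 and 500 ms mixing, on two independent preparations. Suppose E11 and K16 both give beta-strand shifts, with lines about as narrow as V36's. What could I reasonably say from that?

You could reasonably say that E11 and K16 sit in ordered, beta-strand conformations in these oligomers, which supports a strand running through that region. Shifts report on backbone conformation, and lines as narrow as V36's suggest comparable uniformity to the hydrophobic C-terminus. Static disorder would broaden them, while very mobile residues would largely vanish from cross-polarisation spectra.

I did wonder whether SDS might dictate the structure. It may well help select this assembly, but your question is about the 150-kD species made this way, and the long dialysis should remove most of the detergent before you check the size. It would matter if you claimed the same fold for all amyloid-beta oligomers, but your model doesn't need that claim.

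Continuity through residues 12–15 remains an inference, since they are unlabelled, so those are natural sites for your next peptide. If both preparations agree, I'd use the E11 and K16 shifts as backbone restraints and start the model with a strand there. Go ahead and book the time.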